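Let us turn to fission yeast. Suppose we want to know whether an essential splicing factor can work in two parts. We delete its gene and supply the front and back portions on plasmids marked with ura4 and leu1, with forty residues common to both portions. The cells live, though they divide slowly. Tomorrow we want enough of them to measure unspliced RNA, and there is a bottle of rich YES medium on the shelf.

Leave that bottle there. Use minimal medium without uracil or leucine from the first plate to the harvest flask. You might think survival holds both plasmids in place, but it only requires working protein. Those forty shared codons could let recombination restore the gene, and faster-growing revertants would make splicing look too healthy, possibly after one night. This is an extrapolation from limited budding yeast evidence, and selection can miss recombinants. So blot each harvest for both portions beside a full-length control, and reject any containing the whole protein.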